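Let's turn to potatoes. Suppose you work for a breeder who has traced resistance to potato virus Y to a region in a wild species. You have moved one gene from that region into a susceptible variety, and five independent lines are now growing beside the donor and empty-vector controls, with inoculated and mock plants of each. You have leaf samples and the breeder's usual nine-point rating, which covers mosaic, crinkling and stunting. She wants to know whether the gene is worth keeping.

Most of you would take that rating and look for lines as healthy as the donor. But imagine a plant that has lost its mosaic, carries a tenth as much virus and still crinkles. The crinkling earns it a bad grade, and you throw away a working gene. One gene may deliver only part of what the donor has.

So give every symptom its own column. With the labels hidden and matching mocks beside you, grade each from one, absent, to five, severe throughout. Do that on several dates. Test each column against the infected empty-vector plants with a Mann–Whitney test, correcting for multiple comparisons. This is an RNA virus, so measure it in young leaves by RT-qPCR, then divide the control load by each line's load.

What counts as success? You want less virus and at least one reduced symptom, reproducibly, in independent lines. Whatever persists means the protection is incomplete. My crinkled plant was hypothetical, and the evidence comes from a different host and virus, so let your own columns show which symptom responds.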